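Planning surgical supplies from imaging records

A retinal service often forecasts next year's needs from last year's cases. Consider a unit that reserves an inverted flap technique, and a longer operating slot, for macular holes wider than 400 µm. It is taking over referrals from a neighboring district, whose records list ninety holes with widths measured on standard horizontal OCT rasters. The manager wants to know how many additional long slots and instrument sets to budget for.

Budget for a range, counting first the holes recorded above 400 µm and then those recorded above about 360 µm. The first count applies if the unit's rule specifies horizontal measurements, as many trials behind current guidance did. The second is the better forecast if incoming patients will be sized radially.

The counts differ because minimum linear diameter is the waist of a hole in its widest meridian. Horizontal sections line up with that meridian only about one time in four, and standard rasters fall short by around 50 µm on average. Many holes filed as high-medium thus become large when remeasured. Dense volumes probably lose less, but still cannot follow an oblique axis.

Support for this offset is limited, so verify it locally. In eyes scanned both ways, take about 24 centered radial sections, measure the narrowest gap in the widest one, and subtract the horizontal reading. Average the differences, check for a trend with size, and revise the forecast. The adjustment is uncertain for any single eye, and radial sizing has not been shown to predict surgical outcomes better.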